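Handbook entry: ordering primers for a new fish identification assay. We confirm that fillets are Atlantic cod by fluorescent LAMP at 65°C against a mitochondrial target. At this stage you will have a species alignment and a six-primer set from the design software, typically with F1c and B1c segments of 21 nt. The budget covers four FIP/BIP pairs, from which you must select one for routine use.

1. Fix F2, B2, outer primers and loop primers, so that differences trace to the stems, F1c and B1c.
2. Shorten both stems from their 5′ ends, because this often improves speed or background. Stems fold intramolecularly, so the software's two-strand Tm probably understates their stability.
3. Calculate each stem's nearest-neighbor Tm alone. Order roughly 17 nt/57°C, 15-16 nt/52°C, 14 nt/47°C and 12 nt/40°C, adding bases where AT-rich. Staying near 21 nt can miss the optimum, while about 10 nt slows amplification.
4. Check complete FIP and BIP strictly for dimers, since they are the longest, most concentrated primers.
5. Run every pair for 90 minutes with replicate positives and blanks, because performance changes irregularly with length.
6. Grade by the worst blank: minimal signal, weak endpoint signal, amplification after 45 minutes, or earlier amplification. Take the fastest pair in the cleanest grade. Change sites if none is clean.
7. Confirm with about 20 negatives and dilutions in fillet extract, since these ranges rest on limited evidence and sensitivity effects are unknown.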